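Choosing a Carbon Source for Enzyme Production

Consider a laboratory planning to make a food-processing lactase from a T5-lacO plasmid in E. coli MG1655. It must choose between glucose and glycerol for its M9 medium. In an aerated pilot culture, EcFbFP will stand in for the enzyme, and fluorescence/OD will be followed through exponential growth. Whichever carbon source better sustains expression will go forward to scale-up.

This pilot would unfairly penalize glycerol. EcFbFP, like PpFbFP, gives a sinking ratio under these conditions, and it sinks further on glycerol, whereas YFP remains almost flat. The ranking would thus reflect the stand-in protein.

Run the pilot with iLOV, which is free of the decline in both media. Include YFP in the same vector and host, under the same promoter, and aerate all cultures well. Subtract nonexpressing cells' fluorescence/OD from each channel. Resolve any disagreement between reporters by measuring mRNA; otherwise, choose the carbon source from the iLOV curves.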